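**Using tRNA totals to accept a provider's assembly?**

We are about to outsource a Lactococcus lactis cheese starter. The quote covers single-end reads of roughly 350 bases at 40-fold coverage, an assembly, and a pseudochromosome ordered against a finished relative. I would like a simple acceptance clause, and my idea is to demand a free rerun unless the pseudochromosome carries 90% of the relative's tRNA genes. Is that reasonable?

**Best answer**

That clause could reject a sound delivery. E. coli K-12 drafts made from unpaired 400-base reads with Newbler and SynMap lack about half their tRNA genes, even at 50-fold coverage. Almost all the losses are in tRNA clusters and rRNA operons at contig breaks. Is that because the reads cannot reach across the repeats? My best guess is yes. Expect some shortfall in Lactococcus too, but measure its size for your own pipeline.

Ask for the raw reads and every contig, placed or not. Scan the relative, the full contig set and the pseudochromosome with the same tRNA predictor and settings. Then align the draft to the relative and mark each locus as retained, left on an unplaced contig, or absent from the assembly. Look for missing genes in the reads, especially solitary ones far from a break.

Replace the 90% clause with a requirement for those files and that table, set your target from trusted assemblies processed the same way, and specify depth separately.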